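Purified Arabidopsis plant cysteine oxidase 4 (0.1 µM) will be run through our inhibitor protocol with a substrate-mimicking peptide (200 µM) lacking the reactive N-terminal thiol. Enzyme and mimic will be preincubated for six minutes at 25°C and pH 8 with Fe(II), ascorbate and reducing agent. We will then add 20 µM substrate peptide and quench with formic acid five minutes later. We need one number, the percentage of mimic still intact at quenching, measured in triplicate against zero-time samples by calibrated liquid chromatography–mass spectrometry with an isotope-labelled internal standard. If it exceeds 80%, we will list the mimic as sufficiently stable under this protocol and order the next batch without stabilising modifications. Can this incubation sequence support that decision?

The mimic sees eleven minutes of incubation altogether, and failing means losing at least 40 µM. With 0.1 µM enzyme, that would take 400 turnovers on a peptide missing the thiol that the enzyme oxidises. That seems unlikely, but if it happened, or if a contaminating protease cut the mimic, we would see the loss. Simple binding to the enzyme could hide only 0.05%.

The iron, ascorbate and reductant are there to keep the enzyme active, but in air they can also make peroxide and radicals, which could damage the peptide without any enzyme. Would that mislead us? Those reagents belong to the protocol, so their damage ought to count, and oxygenated or cleaved products differ in mass from the intact mimic. An enzyme-free control would help identify the cause, but the order doesn't depend on the cause.

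Then there's the substrate. At 20 µM it consumes only about a tenth of the dissolved oxygen at most, so it won't protect the mimic by making the mixture anaerobic. It or its product could suppress ionisation, but the co-eluting labelled standard corrects for that.

Formic acid stops the enzyme, though it doesn't necessarily stop all iron chemistry. Still, once the standard is present, it should degrade or stick to the vial just as the mimic does, preserving the ratio. The zero-time samples account for shared handling losses, and calibrated triplicates should comfortably resolve a 20% drop unless the result falls right at the cutoff.

Finally, eleven minutes says little about survival in cells or storage, but the listing only claims stability under this protocol, and the measurement reproduces that exact exposure. So yes, the sequence supports the decision, and I'd run it as planned.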